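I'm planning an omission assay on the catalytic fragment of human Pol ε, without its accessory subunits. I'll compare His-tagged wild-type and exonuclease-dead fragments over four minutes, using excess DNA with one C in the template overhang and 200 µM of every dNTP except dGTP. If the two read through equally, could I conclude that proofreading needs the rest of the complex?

You would be blaming a missing component for a failure to fix one specific error, without knowing that the complete system fixes it. When the complete system also lets that error stand, any stripped-down version will seem to have lost something.

That may be your position. Even the wild-type holoenzyme can copy past C under those conditions about as well as its exonuclease-dead counterpart. The main insertion is A, and escape from editing is a possible but unconfirmed reason. Equal bands could therefore lead you to credit the other subunits with a role they don't have. The picture isn't uniform across labs, and the fragment may behave differently, so test both forms yourself.

Run wild-type and dead versions of both fragment and holoenzyme, and add templates with a single A, G or T, where proofreading should show even if C conceals it. Leave out dTTP, dCTP or dATP respectively, hold the others at 200 µM, and use matched activities with a several-hundredfold DNA excess. Your interpretation gains support only on a template where the holoenzyme pair separates and the fragment pair does not.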